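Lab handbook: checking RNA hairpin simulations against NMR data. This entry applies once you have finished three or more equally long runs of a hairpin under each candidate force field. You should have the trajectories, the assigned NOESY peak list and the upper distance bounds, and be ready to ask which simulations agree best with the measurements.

1. Merge each force field's runs, because the spectrum averages over conformations and separate scoring inflates violations.
2. Over all frames, calculate R = [mean(r^−p)]^(−1/p) for each restrained distance r. Take p = 6 if runs far outlast tumbling, and otherwise 3. Average max(0, R − bound) across all restraints.
3. Recheck the worst violations' assignments, since one mislabeled nucleotide can decide the outcome.
4. Confine conclusions to this hairpin. Molecules differ and metrics conflict, so general rankings need many RNAs, several metrics and a mixed-effects model with molecule random.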